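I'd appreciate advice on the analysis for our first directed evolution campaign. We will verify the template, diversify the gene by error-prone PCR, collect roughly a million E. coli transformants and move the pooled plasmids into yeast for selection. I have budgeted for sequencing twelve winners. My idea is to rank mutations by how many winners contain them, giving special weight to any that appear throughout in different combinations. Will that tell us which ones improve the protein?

That ranking is reasonable only for mutations known to have started rare. In libraries like yours, a change can be present in most clones before selection. It then appears throughout the winners, in different combinations, even when its effect is negligible. I would plan the work in three stages.

**Before selection,** freeze part of the very pool you will select from. Verifying the template does not measure what ends up in that pool.

**When you sequence the winners,** include about four clones taken at random from the frozen sample. This is the most valuable addition to your budget. If they have the mutation your winners share, consider it probable background and give priority to changes that vary between winners. If it is missing from all four, retain it, and sample more deeply should you want to claim enrichment.

**Before assigning credit,** rebuild each candidate individually, shared or not, in a sequence-verified parent. Where an unshared candidate disappoints, try it again in a parent containing the shared change. Advance whichever mutations outperform the parent they were built in.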